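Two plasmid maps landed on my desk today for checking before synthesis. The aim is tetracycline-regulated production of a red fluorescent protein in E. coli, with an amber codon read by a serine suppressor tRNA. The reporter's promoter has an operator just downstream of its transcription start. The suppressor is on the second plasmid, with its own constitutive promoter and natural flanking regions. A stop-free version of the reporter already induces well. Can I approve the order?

Seeing a downstream operator and a suppressor in one design makes me ask which RNA will carry the operator. Trouble arises when it is transcribed onto the front of the tRNA. Such an extension can eliminate suppression even though the cell has RNase P. In that case I would insert a hammerhead ribozyme to cut exactly ahead of the tRNA's first base.

Tracing the two transcripts settles it. This operator ends up in the reporter's messenger RNA, and the stop-free version already shows that the message tolerates it. The tRNA is made separately, from its own promoter and with its natural flanks. Nothing foreign precedes it, so ordinary host processing is the right expectation, and a ribozyme would have no job to do.

I will approve both maps as drawn. When the DNA arrives, I will measure red fluorescence per optical density with and without inducer. Cells lacking the suppressor plasmid will show background readthrough, and the stop-free reporter will show how much output the amber codon costs.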